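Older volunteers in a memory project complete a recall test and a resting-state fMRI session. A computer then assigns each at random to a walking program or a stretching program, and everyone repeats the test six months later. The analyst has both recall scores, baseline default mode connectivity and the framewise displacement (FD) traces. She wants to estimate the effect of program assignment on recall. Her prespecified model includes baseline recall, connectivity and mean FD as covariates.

To see what adjustment is needed, follow how the measurements arise.

1. Write measured connectivity as C = N + b·M + e. Here N is the neural contribution, M is a vector of motion features, b holds their effects, and e is noise. M includes spikiness, spectrum and persistence as well as magnitude.

2. Subtract the averages of two groups. Apart from noise, this gives ΔC = ΔN + b·ΔM.

3. Observe that matching mean FD sets only one entry of ΔM to zero. Naturally occurring groups, such as habitual walkers and sedentary people, could differ systematically in the rest. To compare their connectivity, one would covary about five principal components of the motion features, adding more until the features stopped predicting residual connectivity.

4. Now consider how these groups arose. Assignment G was drawn at random after scanning. It is therefore independent of everything in the scan, and the expected value of ΔM is zero for every feature, measured or otherwise. Neither program could alter a trace that had already been recorded.

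5. Write the planned model as final recall = a + τG + β₁(baseline recall) + β₂C + β₃(mean FD) + error, coding walking as 1 and stretching as 0.

6. An omitted motion feature could confound τ only through a systematic association with G, which step 4 excludes. Chance imbalance is part of the sampling uncertainty. Motion contamination might make C a poorer predictor of recall, but C is included only to improve precision.

7. Fit the model by least squares, inspect the residuals, and report τ with its 95% confidence interval, using robust standard errors if the variances differ.

The analyst should therefore proceed exactly as planned. Her estimate of the program's effect needs no further motion covariates.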